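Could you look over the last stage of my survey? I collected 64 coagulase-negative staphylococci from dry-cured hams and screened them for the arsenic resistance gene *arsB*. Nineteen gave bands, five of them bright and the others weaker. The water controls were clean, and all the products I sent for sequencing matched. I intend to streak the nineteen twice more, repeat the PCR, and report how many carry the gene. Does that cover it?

I would spend that effort measuring gene abundance. Your weaker bands may reflect template thousands of times below one copy per cell. Extra streaking may not clear it, sequencing the product cannot establish its owner, and clean water controls say nothing about DNA arriving with the colonies.

Start with DNA from early purified stocks of all nineteen. Assay *arsB* and *tuf* by replicate qPCR at matched inputs, with a confirmed carrier, a noncarrier and a blank extraction. Check the melt peaks and determine E = 10^(−1/slope) from each Cq versus log10 template curve.

Next, raise each assay's E to the power of the carrier's Cq minus the isolate's, and divide the *arsB* value by the *tuf* value. Count results around 1 or higher as carriage. Report those around 0.001 or lower as traces, however repeatable the band. Pick several colonies from anything intermediate.

Finally, follow the levels over about five passages to see whether they hold. The thresholds are provisional, so genome-sequence representative and borderline isolates, checking flanks, depth and raw reads before you publish the count.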